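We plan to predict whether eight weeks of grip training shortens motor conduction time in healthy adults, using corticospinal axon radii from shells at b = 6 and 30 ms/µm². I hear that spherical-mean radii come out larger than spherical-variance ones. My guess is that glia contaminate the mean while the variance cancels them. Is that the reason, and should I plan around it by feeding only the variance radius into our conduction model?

Do plan for the gap. In this tract it is typically around 10%, even though each radius repeats within roughly 5%. Signal missing from the model is the likely reason, but a glial origin has not been shown in tissue. Irregular axons or leftover extracellular signal might also produce it.

Your workaround is unreliable even if glia are involved. In simulations with straight, non-exchanging axons, variance removes somas, but astrocytes and oligodendrocytes inflate both radii, usually the mean more. Variance is also more easily biased by noise.

At each visit, fit order-six harmonics with Rician noise modelling and average the order-zero and order-two norms in coherent segments. Calculate both radii using D₀ = 2.5 µm²/ms and parallel diffusivity from added shells at b ≤ 6. Assess agreement with paired tests and Lin's concordance. Revisit the acquisition or fit if matched synthetic cylinders return the wrong radius, or a parallel diffusivity within 2.0–2.6 µm²/ms erases the gap.

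If it stays, predict conduction time from each, call the inputs effective MR radii, and leave glia out of your conclusion.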